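When can a reagent be declared useless? Morpholinos make cells skip a chosen piece of RNA, and in flat cultures they peak within days. In mature lab-grown retina their effect can build for weeks, possibly because entry is slow. A deadline borrowed from a quick system can thus condemn something that works.

Exercise.

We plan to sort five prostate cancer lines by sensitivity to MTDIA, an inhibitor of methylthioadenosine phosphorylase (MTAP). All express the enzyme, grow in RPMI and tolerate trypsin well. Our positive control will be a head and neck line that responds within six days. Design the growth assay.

Solution. The only timing offered comes from a fast responder, and before a slow response begins, it looks like none. The control corresponds to the flat culture and the prostate lines to the retina, so copying its schedule would overcount resistant lines.

A prostate line unaffected on day 6 can have a nanomolar IC50 by day 12, possibly because it first compensates by making more MTAP. Treat for at least twelve days, crossing a wide dose series from 1 nM with 0, 10 and 20 µM methylthioadenosine (MTA), which the response requires. Refresh everything every 48 hours. Count and replate on days 4, 8 and 12, comparing with MTA-only controls, and exclude only lines that stay flat throughout.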